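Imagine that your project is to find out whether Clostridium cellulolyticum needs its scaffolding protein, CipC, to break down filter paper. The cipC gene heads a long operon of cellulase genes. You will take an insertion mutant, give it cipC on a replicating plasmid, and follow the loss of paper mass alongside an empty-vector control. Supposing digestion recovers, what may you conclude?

You may conclude less than you would like. The insertion can silence the cellulases behind cipC, and the plasmid can bring one back. That is established for Cel48F, with one insertion and one plasmid in this very organism. Your empty vector lacks both proteins, so it cannot tell you which did the work. Will more transformants help? No, experience shows that every independent clone can do it.

Perhaps recombination restarts the operon, or perhaps CipC stabilises traces of Cel48F. Neither idea has been tested, and the second could leave DNA and RNA unchanged, so measure protein.

Take your actual filter-paper cultures: wild type, mutant, vector control and complemented strain. Load equally, include supernatant, and immunoblot for Cel48F. If sensitive blots show that it and the other relevant cellulases stay absent after rescue, credit CipC.

If it returns, the rescue is confounded, although CipC may still matter. Find an equally polar allele that preserves scaffolding function, an approach people have used, though without comparing it against others. If that strain digests paper normally, argue for CipC on that evidence.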